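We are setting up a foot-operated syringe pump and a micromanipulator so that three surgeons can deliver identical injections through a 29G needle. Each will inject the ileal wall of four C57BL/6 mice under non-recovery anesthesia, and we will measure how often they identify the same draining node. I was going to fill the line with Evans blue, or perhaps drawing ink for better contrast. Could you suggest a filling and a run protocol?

Fill the line with AMI black Chinese calligraphy ink, initially undiluted, and set the pump to deliver 10 µl. In mouse intestine this ink keeps to a small deposit and arrives at the draining node within seconds.

A pump standardizes delivery, but it cannot control what the tracer does once it is in the wall. Evans blue spreads along the gut and through the lymphatics and nodes, leaving your surgeons to choose among several stained candidates. Drawing ink could leave them none, since Pelikan India ink stays at the site without visibly draining. The ink evidence amounts to one brand against another, assessed qualitatively, so order by name.

Keep the exposed bowel on damp cloth and wet it every 2–5 minutes. At 6×, advance the needle horizontally beneath the serosa, bevel up, and press the pedal. Repeat any injection that raises no pocket. Expect only the node at the caecal end of the row of four similar-sized mesenteric nodes to darken. Have all three surgeons photograph at 1 minute, and calculate agreement from those images.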